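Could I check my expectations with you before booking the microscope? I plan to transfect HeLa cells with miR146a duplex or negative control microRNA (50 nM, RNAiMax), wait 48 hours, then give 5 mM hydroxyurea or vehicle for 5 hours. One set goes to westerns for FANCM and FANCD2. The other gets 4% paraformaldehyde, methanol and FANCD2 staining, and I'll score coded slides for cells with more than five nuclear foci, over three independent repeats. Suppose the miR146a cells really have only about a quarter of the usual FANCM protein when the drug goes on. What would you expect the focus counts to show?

Five hours of 5 mM hydroxyurea will stall forks in S-phase cells. FANCM helps recruit the Fanconi core complex to those forks, promoting the FANCD2 monoubiquitination needed for foci. With only a quarter of the usual FANCM, that response should be weakened, though some will remain.

Could loading cells with a synthetic duplex disturb FANCD2 by itself? Your negative control gets the same RNA dose and lipid, so general transfection stress is shared. miR146a does have other targets, but to overturn the prediction they would have to boost FANCD2 activation enough to offset the loss of most FANCM, and I see no reason to expect that. They bear more on whether FANCM explains the whole effect than on which way the counts go.

So I'd book the microscope. Expect low counts in both vehicle groups, a strong rise in cells with more than five foci in hydroxyurea-treated controls, and a clearly smaller rise with miR146a, matched by less of the upper, monoubiquitinated FANCD2 band on the western.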